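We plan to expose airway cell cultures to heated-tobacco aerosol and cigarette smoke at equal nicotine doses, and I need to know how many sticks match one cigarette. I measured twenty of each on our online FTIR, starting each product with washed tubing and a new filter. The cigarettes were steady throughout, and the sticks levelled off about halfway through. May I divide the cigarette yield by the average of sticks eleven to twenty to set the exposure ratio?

That ratio could give your cultures too much heated-tobacco aerosol. Material accumulating in the sampling path can capture more nicotine as sticks proceed, depressing your denominator however stable the cigarettes look.

Go back to stick one and compare nicotine's timing with a volatile gas such as acetaldehyde. Use only the initial sticks, before nicotine arrives late or its integrated yield declines. Replicate those few with cleaning between runs, and divide the cigarette yield by their mean. Confirm the match with pads at the exposure chamber before treating cells.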